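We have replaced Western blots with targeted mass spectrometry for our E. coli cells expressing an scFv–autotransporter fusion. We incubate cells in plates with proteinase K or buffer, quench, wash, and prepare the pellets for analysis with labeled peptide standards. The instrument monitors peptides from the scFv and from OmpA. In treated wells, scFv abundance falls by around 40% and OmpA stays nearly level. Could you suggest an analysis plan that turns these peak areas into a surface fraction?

First add several SurA peptides to your acquisition list and rerun the same preparations. A hard-to-export scFv can make the outer membrane permeable to protease. Soluble periplasmic proteins such as SurA may then drop by nearly half with little change in OmpA. Your entire decrease could arise that way, however precise the instrument is.

After normalizing to the standards, calculate protease-to-buffer ratios for the scFv (F) and SurA (S) from each induced culture. Use only cargo peptides for F, since the barrel can stay protected. Count a culture as showing exposure only when F is convincingly below S across replicates. Otherwise, record that display was not demonstrated.

For cultures that pass, 1 − F/S approximates the surface fraction, provided internal scFv and SurA are lost alike. That assumption is unvalidated, so verify the location by immunofluorescence without permeabilization, using surface and periplasmic controls. If S is low, report only a qualitative result and repeat with milder induction. Protease-resistant scFv fragments that remain on the cells could also hide real display.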